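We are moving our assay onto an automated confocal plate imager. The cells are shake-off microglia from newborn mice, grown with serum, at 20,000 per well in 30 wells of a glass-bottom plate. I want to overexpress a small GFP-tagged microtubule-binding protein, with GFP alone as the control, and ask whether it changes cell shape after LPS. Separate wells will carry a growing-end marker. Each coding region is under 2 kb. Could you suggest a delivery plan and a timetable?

Put all three constructs in single-stranded AAV-DJ and read the plate two days after dosing. Microglia's reputation might steer you toward mRNA, or toward a specialized capsid and a week of incubation. In your type of culture, this off-the-shelf capsid expresses small transgenes within one to two days, so those routes add expense or delay.

1. Order each construct with a CBh promoter. Suppliers may call the capsid AAV2/DJ. You do not need to trim anything for self-complementary packaging.
2. Coat the wells with collagen IV, and seed in DMEM containing 10% FBS and 10 ng/mL CSF-1. Complete everything within four days of seeding.
3. The next day, give 5 × 10^4 vector genomes per cell. Multiply by cell number and divide by titer to get the volume. At 5 × 10^12 genomes/mL, ten wells need 2 µL in total, so dilute that in medium and share it out.
4. Image 48 hours later, scheduling LPS around the run. Fluorescence should be modest and similar across cells. Adjust acquisition settings to suit it, since low expression keeps growing ends distinct.

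Before the full plate, test each lot at the stated dose and threefold above and below. Count green cells and, for the end marker, choose the lowest dose giving separate comets you can follow for five minutes.

Also run qPCR for Nos2, Ptgs2 and Il1b on untreated, vector-only and LPS wells. Vector alone should leave them unchanged, although that cannot rule out an interferon response. Confirm that labeled cells still react to 5 µg/mL LPS, with more outward growth in about an hour and the most tracks near four hours.

These checks matter because the recipe rests on one group's experience, and others have had uneven results. If your test wells fail, move to mRNA or a specialized capsid.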